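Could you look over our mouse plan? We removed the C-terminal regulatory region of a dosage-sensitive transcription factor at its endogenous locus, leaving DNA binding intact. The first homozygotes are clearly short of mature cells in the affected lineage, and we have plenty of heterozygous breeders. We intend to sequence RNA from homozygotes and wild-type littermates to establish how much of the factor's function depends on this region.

Import a null allele now and breed deletion-over-null (Δ/−) mice alongside your homozygotes. Removing a regulatory region can double or triple the protein, and that surplus can soften even an obvious defect.

Before sequencing, stain stage-matched cells for a retained epitope. From geometric mean fluorescence, calculate (mutant − null)/(wild type − null). Whichever mutant genotype lies nearest one becomes your main comparison with wild type. Phenotype both, including +/− littermates to control for having one copy. This compensation is documented for just one factor, so let your own staining decide.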